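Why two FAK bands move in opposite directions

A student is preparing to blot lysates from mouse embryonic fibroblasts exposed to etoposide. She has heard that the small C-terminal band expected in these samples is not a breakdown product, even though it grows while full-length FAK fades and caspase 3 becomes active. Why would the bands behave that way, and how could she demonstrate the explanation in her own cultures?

A hasty report of caspase cleavage would merge two separate events into one reaction. The stressed cells induce a transcript from within the Fak gene and use it to make FRNK, a 40 kDa protein matching FAK's C-terminus. A C-terminal antibody recognizes both proteins, which makes them look like substrate and product. Meanwhile, active FAK declines, probably through lysosomal degradation. Neither event needs the other protein: FRNK appears without FAK, and active FAK falls without FRNK.

The demonstration has three stages.

First, give cultures 20 µM etoposide with or without the caspase inhibitor QVD-OPh, and leave another culture untreated. Blot at 24 hours and confirm that the inhibitor worked, for example by loss of PARP cleavage. Run RT-PCR for the noncoding exon unique to FRNK, since primers in shared sequence would also amplify the FAK message. The transcript is detectable at 14 hours in apoptosis-resistant Bax/Bak double-knockout fibroblasts, which gives a guide to sampling. Expect a persistent band and an induced transcript. Loss of the band with no transcript would instead indicate caspase cleavage, and partial loss with transcript would suggest both sources. Persistence without transcript would suggest something else, such as another protease.

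Second, treat Fak exon 15 knockout cells, which lack FAK but retain the internal transcription unit. This is the strongest argument against cleavage, because a fragment cannot form where its parent is absent. It does not by itself name the protein.

Third, establish identity by deleting the Frnk-specific noncoding region. The small band should vanish completely, while FAK levels match those in wild-type cells given the same treatment.

The student should reserve cleavage-site mapping for a band that requires FAK. When hers appears without FAK, she should follow its transcript.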